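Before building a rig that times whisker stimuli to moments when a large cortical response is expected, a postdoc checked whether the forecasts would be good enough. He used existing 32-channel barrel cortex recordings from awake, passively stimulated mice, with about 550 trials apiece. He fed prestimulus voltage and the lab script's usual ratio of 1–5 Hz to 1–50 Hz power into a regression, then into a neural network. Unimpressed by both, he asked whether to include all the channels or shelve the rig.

Neither decision is justified until he fits the ratio's numerator band. His script follows a convention from anesthetized animals, but quiet and active waking differ up to around 20 Hz. Tuning could raise his variance explained by roughly half. The neural network did not establish a ceiling, because it could not recover what the ratio had thrown away. More channels are unlikely to help, and converting them to current source density may hurt.

For each recording, he should withhold 30% of trials and work from a single contact near layer 4. The targets are the weights of two principal components describing the first 25 ms of the response, with onset voltage removed. The level predictor is the average over the final 10 ms before the stimulus, less the average from 1000 to 200 ms before it. All filtering should be causal, as it will be on the live rig.

Next he should take the spectrum of the two prestimulus seconds and divide the power in each candidate band by 1–50 Hz power. Candidates should combine several lower bounds, beginning at 1 Hz, with upper bounds from 5 to at least 40 Hz. Good upper bounds often lie in the twenties or higher, so a small widening is not enough. For every candidate, a support vector machine can assign weight quintiles from level and ratio, with the quintile mean as the forecast. Five-fold cross-validation on the training trials picks the band.

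Finally, he should evaluate that band and the original on the withheld trials, using 1 − (summed squared forecast error / summed squared deviation from the mean response). The improvement should exceed two resampling standard errors, and shuffling should remove all predictive power. He can then judge the rig on the tuned score, remembering that most variance will probably remain unexplained. If the live system uses a shorter window, he must tune again.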